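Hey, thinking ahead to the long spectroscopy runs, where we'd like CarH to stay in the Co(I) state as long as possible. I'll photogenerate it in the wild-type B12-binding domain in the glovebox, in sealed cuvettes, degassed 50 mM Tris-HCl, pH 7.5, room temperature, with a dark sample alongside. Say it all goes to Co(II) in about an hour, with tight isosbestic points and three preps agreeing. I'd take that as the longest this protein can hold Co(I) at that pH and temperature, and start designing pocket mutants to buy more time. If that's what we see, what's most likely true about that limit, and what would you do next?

Tight isosbestic points would tell you that Co(I) becomes Co(II) without an intermediate building up, but they wouldn't identify what takes the electron. Three agreeing preps would show reproducibility, yet all three share the same buffer and handling. The dark sample never contains Co(I), so it can't reveal what consumes it.

Oxygen is the obvious candidate, since micromolar traces can matter at cuvette concentrations. A glovebox, degassing and sealed cells make it less likely, though, and a variable leak would tend to give scattered lifetimes. The probe beam could contribute, but ordinary intermittent scans should be a small perturbation. Protein deterioration would more likely bring scattering or spoil the isosbestic points.

That leaves the solution itself. Co(I) cobalamin is a strong reductant and can be oxidized through protonation, ultimately reducing protons. Fixing pH fixes free protons, but it doesn't fix the supply of other proton donors. At pH 7.5, about four fifths of your Tris is protonated, so you have roughly 40 mM of a potential general acid, along with any impurities it carries. If it can reach the cofactor or a proton relay, it could give exactly this clean, repeatable decay. Pocket mutations would then be a laborious way to address a buffer effect.

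My reading is that an hour is probably the lifetime under these solution conditions, and that the protein can do better. I'm fairly confident the ceiling is unproven, and less sure that Tris is the cause.

Before designing mutants, I would split one wild-type prep into 50 mM Tris, 10 mM Tris and 10 mM phosphate, all at pH 7.5 with matched ionic strength and identical deoxygenation. If the decay slows, use the best buffer for your long runs. If it doesn't change, the case for mutants becomes stronger.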